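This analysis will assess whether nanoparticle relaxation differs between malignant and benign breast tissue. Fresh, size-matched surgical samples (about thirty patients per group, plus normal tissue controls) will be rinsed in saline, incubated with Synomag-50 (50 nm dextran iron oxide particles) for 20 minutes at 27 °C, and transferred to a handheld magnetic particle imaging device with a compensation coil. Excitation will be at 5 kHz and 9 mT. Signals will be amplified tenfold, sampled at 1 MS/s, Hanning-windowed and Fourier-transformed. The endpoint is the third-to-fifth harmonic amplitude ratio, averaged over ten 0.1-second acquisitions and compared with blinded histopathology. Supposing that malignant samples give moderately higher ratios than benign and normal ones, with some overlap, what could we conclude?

I picture a particle first tumbling freely in suspension, with a Brownian relaxation time of roughly 40 microseconds. That is close to the 32-microsecond characteristic timescale of a 5 kHz drive, so changes in its freedom to rotate should affect the harmonics. Over twenty minutes it meets cut tissue and sticks, enters the superficial matrix or stays in the surface fluid. Its core and coating remain intact through transfer and the second of acquisition. If its rotation is hindered, the fifth harmonic should generally fall more than the third, raising the ratio.

Would enough particles make that transfer? If the fifth harmonic approached the noise floor, the ratio would depend on iron loading and instrument noise. The concentration isn't given, but at an illustrative 1 mg of iron per ml, just a few retained microlitres supply micrograms. That should be comfortably measurable close to a compensated coil, with a strongly responding tracer and 5,000 drive cycles averaged. Noise is an unlikely explanation, and above that floor the amount of iron largely cancels from the ratio.

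I also wonder how much tissue the particle experiences. It probably travels only tens of micrometres inward, and some neighbours remain free in the surface film. However, a cut face through a lesion still exposes that lesion's cells and matrix. With matched sizes and handling, free particles should mainly dilute a contrast.

I would conclude that particle relaxation differs on average between malignant and benign or normal samples under these ex vivo conditions, in a direction consistent with more restricted rotation in the accessible malignant tissue. The overlap means the ratio would classify individual specimens imperfectly, and the result would not identify whether binding, viscosity or confinement causes the difference.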